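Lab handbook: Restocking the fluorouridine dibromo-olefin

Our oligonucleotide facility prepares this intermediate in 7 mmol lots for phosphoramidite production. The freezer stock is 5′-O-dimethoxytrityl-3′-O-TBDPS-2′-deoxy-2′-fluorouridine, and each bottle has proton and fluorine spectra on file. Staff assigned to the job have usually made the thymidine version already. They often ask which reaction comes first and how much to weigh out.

Put a benzoyl on N3 before doing anything else. Copying the thymidine route can waste the lot as a polar byproduct, possibly formed between uracil and the aldehyde, and heating will not rescue it.

1. Reserve 20 mmol plus a pilot portion, because only about a third reaches product.
2. Apply benzoyl chloride (1.5 equivalents) and diisopropylethylamine (1.8) in pyridine for 3–4 hours at room temperature. Doing this while the trityl remains avoids a 5′-ester.
3. Work up, then unmask the alcohol with 3% trichloroacetic acid in dichloromethane and triethylsilane (3 equivalents) for one hour. Neutralize with bicarbonate and chromatograph.
4. Check that the NH signal is gone, since unprotected material will largely be lost.
5. Form the aldehyde with IBX (2.5 equivalents) in acetonitrile for two hours in a shielded 85 °C bath. Chill, filter and coevaporate with dry acetonitrile to remove solids and moisture.
6. Generate the ylide from CBr₄ (2 equivalents) and PPh₃ (4) in dichloromethane over 30 minutes at 0 °C. Add the aldehyde dropwise and leave it stirring for two hours at room temperature.
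7. After aqueous workup, use cold ether to remove phosphine oxide, which eases the final column.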